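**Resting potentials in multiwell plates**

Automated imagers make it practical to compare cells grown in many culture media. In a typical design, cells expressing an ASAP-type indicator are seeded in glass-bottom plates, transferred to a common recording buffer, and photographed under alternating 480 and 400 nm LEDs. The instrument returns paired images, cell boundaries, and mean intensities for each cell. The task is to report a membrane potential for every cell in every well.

Replace the instrument's filled cell regions with membrane masks before calculating anything. Indicator inside the cell can be almost invisible under 480 nm light while fluorescing strongly under 400 nm light. It does not follow surface voltage, so with an indicator that dims on depolarization, filled regions give falsely positive estimates. Errors of 10 mV or more are plausible, and they vary from cell to cell. Untransfected wells reveal only autofluorescence, while calibration on filled regions compensates only for the typical cell.

1. Exclude roughly the opening second of exposure, during which the indicator photoswitches.
2. Filter the 480 nm image with four 3×3 ridge kernels, weighted −1, 2, −1 horizontally, vertically, and along each diagonal. Retain each pixel's largest response and apply an Otsu threshold.
3. Compare sample masks with narrow rims traced by hand. The filter has been demonstrated for making ratio images, so its use for quantification needs this check.
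4. Superimpose each mask on the 400 nm frame. Reject segments that adjoin internal puncta or lack clear surface labeling.
5. Average both channels within that one mask, subtract their respective backgrounds, and divide F480 by F400 to obtain R. Take most care over the 400 nm background, where autofluorescence competes with a faint signal.
6. Record voltage-clamped cells with the same optics, masking, and buffered external pH. If the imager cannot admit a pipette, collect both calibration and plates on a motorized microscope that can. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
7. Report V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging values on the flat ends of the curve.

For quality control, confirm that separate clamped cells give closely matching curves and that wells given 1 µM gramicidin settle around 0 mV. Thin the masks if expanding them inward depresses R, and review very positive cells for puncta. Experience with region choice is qualitative and limited to rEstus in HEK293T cells, so view both channels whenever the cell line, indicator, or instrument changes.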